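A reagent with two routes to one readout gives me their sum under one name. I've been reading about peroxide, used to link two engineered cysteines in a channel. It can also cut current through a lone cysteine, possibly by irreversible oxidation, making the link seem more inhibitory than it is.

In cultured neurons the error changes sign. A chloride channel blocker can increase internal chloride, probably because it also depolarizes the cell and so favours entry elsewhere. Neither treatment isolates the process it was chosen for.

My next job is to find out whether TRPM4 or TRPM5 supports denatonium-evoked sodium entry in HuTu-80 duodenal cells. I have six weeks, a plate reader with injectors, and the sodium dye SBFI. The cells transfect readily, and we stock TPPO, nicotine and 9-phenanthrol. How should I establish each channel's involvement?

Sodium has many entrances, so a blocker could disturb a second one unnoticed. TPPO is my counterpart to the chloride blocker. In HGT-1 gastric cells, 500 μM raises the signal about as much as 3 mM caffeine, and combining them roughly doubles it, possibly through other channels. TRPM5 looks irrelevant, although its knockdown removes most of that caffeine response. Nicotine lowers their baseline and might, like peroxide, exaggerate inhibition. In my cells I can only suspect these effects, but 9-phenanthrol's spectral overlap with SBFI will follow me anywhere.

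I'll therefore start with separate knockdowns, checked by qPCR, beside mock and non-targeting controls. Every group gets vehicle and denatonium. Before adding any blocker, I'll titrate it alone, and drop it if no dose leaves the baseline steady.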